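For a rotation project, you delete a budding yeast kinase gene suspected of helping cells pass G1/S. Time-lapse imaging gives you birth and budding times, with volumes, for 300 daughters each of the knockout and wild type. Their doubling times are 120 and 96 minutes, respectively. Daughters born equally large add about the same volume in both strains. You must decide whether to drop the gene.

**1. What does the 120-minute doubling time lead you to expect?**
The knockout should add less volume. In this growth range, birth size sets G1 length almost regardless of growth rate.

**2. What could equal gain conceal?**
Log gain is growth rate times duration, so equal gain implies a G1 about 25% longer. Slow growth can cancel a real delay.

**3. How do you decide?**
Group daughters by birth volume and average the knockout-minus-wild-type differences in median G1 minutes. Keep the gene if that delay exceeds the differences between wild-type replicates.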